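Why might spare copies of a gene fail to cover for a bad one? Certain antibiotics kill Bacillus subtilis by activating a protease. Mutating one protease gene can give resistance despite added copies, because defective subunits bind sound ones into inactive assemblies. In general, losing an activity need not mean losing the ability to bind.

**Worked case**

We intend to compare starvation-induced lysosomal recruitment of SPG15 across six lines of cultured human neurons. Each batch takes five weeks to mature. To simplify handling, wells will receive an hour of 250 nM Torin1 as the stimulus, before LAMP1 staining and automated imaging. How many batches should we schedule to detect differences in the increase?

The calculation assumes that a disabled protein is as good as gone, when it may still monopolise its partners. Inhibited mTORC1 corresponds to the defective subunit, and its lysosomal anchors, the Rag GTPases, to the captured ones. SPG15 also depends on Rags, so months could go into replicating an increase that never occurs.

In HeLa cells, inhibitors pin mTORC1 to lysosomes and reduce AP-5/SPG11/SPG15 below fed levels within an hour, possibly by competition. Starvation does the reverse. Neurons may differ, so settle the direction before the sample size. In one line, compare an hour of vehicle, starvation, 250 nM Torin1 and 200 ng/ml rapamycin, staining for mTOR, SPG15 and LAMP1. Then estimate batch numbers from the size and variability of the response to starvation itself.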